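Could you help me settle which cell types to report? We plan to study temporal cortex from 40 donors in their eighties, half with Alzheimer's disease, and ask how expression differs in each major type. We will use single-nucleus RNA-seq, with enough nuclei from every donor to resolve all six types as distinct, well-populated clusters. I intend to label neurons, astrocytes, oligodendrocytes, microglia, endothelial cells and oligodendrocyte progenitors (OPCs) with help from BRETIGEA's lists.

Report all six. OPCs cause trouble when BRETIGEA's markers are used to infer their abundance from bulk RNA of aged cortex. There the markers barely correlate across samples, and the estimate depends on which ones you pick. You will be sequencing individual nuclei, however. Each is identified by its own profile, so correlations across bulk samples play no part.

I would follow the ordinary workflow:

1. Remove poor-quality nuclei and doublets, and correct for ambient RNA.
2. Cluster the nuclei and assign labels using several markers per type, including PDGFRA and CSPG4 for OPCs.
3. Tabulate nuclei by donor and cluster, and apply the same minimum to every type.
4. Sum the raw counts within each donor and type, so that the donor is your unit of replication.
5. Test diagnosis within each type, allowing for age, sex, postmortem interval and batch, and control the false discovery rate.

Carry the OPC cluster through these steps just as you do the other five.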